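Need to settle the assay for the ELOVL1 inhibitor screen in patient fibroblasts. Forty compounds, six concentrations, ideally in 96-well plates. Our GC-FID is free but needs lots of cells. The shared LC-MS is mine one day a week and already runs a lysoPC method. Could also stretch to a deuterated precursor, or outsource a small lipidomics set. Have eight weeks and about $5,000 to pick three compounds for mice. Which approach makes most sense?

I'd use the LC-MS with a deuterated precursor, measuring conversion of labeled C22:0 into labeled C26:0-lysoPC. That tracks new elongation without waiting for existing stores to turn over, and needs little change to the running method.

Spend two weeks confirming sensitivity in 96-well plates. Start with 10,000 to 15,000 cells per well, try 5 to 30 µM D3- or D4-C22:0 for 48 to 72 hours, and extract with methanol. Include vehicle, no-precursor wells and a known ELOVL1 inhibitor. Check your internal standard before ordering, because the usual D4-C26:0-lysoPC would coincide with a D4 product and overlap a D3 product's isotope peak. Choose a well-separated label or another chain length.

The full design in duplicate is 480 injections, or 40 hours at five minutes each before controls. Instead, screen all forty at two concentrations in duplicate during weeks three and four, then run six-point curves on the best eight. Count nuclei in parallel so toxicity doesn't pass for inhibition.

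Use the last two weeks to confirm leaders in a second patient line and by total C26:0 on GC-FID, starting those flasks early. Allow roughly $1,500 for labels, $2,000 for culture and instrument time, and $1,500 for microsomal stability to help choose your three.

If the labeled signal is weak, move to 24-well plates or measure unlabeled lysoPC after five to seven days. I'd skip outsourced lipidomics for now.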